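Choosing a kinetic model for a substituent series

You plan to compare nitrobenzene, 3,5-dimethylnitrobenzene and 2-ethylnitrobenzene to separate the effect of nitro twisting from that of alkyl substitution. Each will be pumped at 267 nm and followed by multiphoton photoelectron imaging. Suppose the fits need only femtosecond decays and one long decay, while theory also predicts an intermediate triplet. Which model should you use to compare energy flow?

Likely problem: The fit may be incomplete. Nitrobenzene in solution passes through a step of around 5 ps that leaves no counterpart in multiphoton images. Electron diffraction gives a similar timescale in the gas, which argues against blaming solvent alone. Calculations favor transfer from T2 to T1, though relaxation within T1 remains possible.

Check: Before treating the triplet as too brief to detect, measure each compound by transient absorption with the same 267 nm pump and a 340–750 nm continuum. Begin at about 10 mM, in hexane and separately in isopropanol. Use the spectra to identify stages, without copying their lifetimes into the gas-phase fit.

Action: Where nothing extra appears, retain rapid decay as a candidate. Where bands drift or sharpen, start with a cooling model. Where one band falls as another grows at the same rate, both keeping their shapes, prefer a model with an intermediate and calculate whether your probe can reach its favored cation state. Make this check for all three compounds before attributing any difference to twisting.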